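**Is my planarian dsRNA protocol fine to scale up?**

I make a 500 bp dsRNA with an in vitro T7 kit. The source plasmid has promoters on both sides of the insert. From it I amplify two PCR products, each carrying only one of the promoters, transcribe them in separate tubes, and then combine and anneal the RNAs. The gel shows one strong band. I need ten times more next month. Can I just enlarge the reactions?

Transcribing directly from a template with two inward-facing promoters is the usual route, and it loses severalfold in yield, probably because polymerases run into one another. Outward-facing promoters with separate target copies address that problem.

Your templates, however, each carry a single promoter, so no polymerase meets oncoming traffic and there is no reason to reclone. Enlarge both reactions at the same concentrations, mix equal molar amounts of the strands, and anneal as before. Measure the purified duplex and confirm its size on a native gel.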